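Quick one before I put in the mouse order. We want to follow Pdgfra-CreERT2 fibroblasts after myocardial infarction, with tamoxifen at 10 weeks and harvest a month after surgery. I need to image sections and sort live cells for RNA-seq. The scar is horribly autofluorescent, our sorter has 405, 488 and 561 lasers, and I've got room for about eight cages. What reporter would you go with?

I'd order Ai14, the Rosa26 tdTomato reporter. It's bright enough to image without antibodies, avoids the worst of the scar's green autofluorescence and suits your 561 laser.

1. Cross homozygous Ai14 females to heterozygous Cre males. Two breeding cages leave six for experimental mice.
2. Give tamoxifen at 75 mg/kg intraperitoneally for five days, then wait two weeks before surgery so residual drug doesn't label cells that turn on Pdgfra after injury. Include a couple of infarcted, oil-only Cre carriers, since Ai14 can recombine without tamoxifen.
3. For imaging, perfuse out the blood, fix in 4% PFA for about four hours at 4°C, sink in 30% sucrose and cryosection. Use a Cre-negative infarct to judge background.
4. For sorting, use separate, unfixed hearts and a filter near 585/15, with DAPI on the 405 for viability. Exclude CD45 and CD31 using FITC antibodies, which also removes autofluorescent macrophages.

If the scar still interferes, stain with anti-RFP and a far-red secondary. Ai9 is essentially equivalent if a neighbour has it, while a nuclear reporter such as Ai75 is better if counting densely packed cells matters more than seeing their shape. I'd skip mTmG, because it puts your traced cells in the green channel.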